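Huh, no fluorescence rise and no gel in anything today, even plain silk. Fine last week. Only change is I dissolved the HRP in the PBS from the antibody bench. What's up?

My bet is that the PBS contains sodium azide. It's commonly added to antibody buffers at 0.02 to 0.1% as a preservative, and it inhibits HRP, which would stop both the fluorescence and the gelling. Check the label or ask whoever made it, as it isn't always written on the bottle.

Make a new HRP stock from powder in water or PBS you know is azide-free, and remake anything else that used that bottle. Don't try to rescue today's stock by adding more enzyme or peroxide. Treat it and the failed samples as azide waste, away from bleach, acid and the sink.

To confirm, set up three small tubes of plain silk with your usual peroxide. Give one the new HRP, one today's HRP, and one the new HRP plus the same amount of suspect PBS that the stock would normally bring in. If only the first gels, it's the buffer. For a quicker look, add each stock to a little TMB substrate, if the antibody bench has some. Active HRP turns it blue within seconds, though you should compare well-diluted stocks because concentrated enzyme can overshoot the colour.

If the new HRP fails too, suspect the peroxide next, since dilute solutions go off. Make a fresh dilution, ideally from another bottle, and check the arithmetic, because a large excess also kills the enzyme. Ready-to-use TMB contains its own peroxide, so blue there with no gel points toward your peroxide. No blue with freshly dissolved HRP points to the powder, and it's time for a new vial. Only if both reagents pass would I check the pH and try another silk batch.

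Once it's working, freeze the HRP in single-use aliquots and keep your own bottle of buffer labelled azide-free. You should be able to rerun today with fresh silk.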